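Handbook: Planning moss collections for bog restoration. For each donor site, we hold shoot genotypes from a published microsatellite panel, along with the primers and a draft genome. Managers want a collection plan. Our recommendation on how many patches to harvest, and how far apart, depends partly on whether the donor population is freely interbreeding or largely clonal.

1. Map the primers before advising, since two published markers can occupy one locus and make an interbreeding moss appear clonal.
2. Reduce every overlapping, nested or adjacent cluster to its best-scored marker. Shared inheritance otherwise inflates r̄d, the measure of association between loci.
3. Rebuild genotypes and only then collapse clones, because collapsing cannot remove redundant columns.
4. Assess r̄d with `ia` in poppr, using 999 permutations, and repeat with the alternate markers to check agreement.
5. Base the collection plan on these results, so that panel design does not dictate harvesting.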